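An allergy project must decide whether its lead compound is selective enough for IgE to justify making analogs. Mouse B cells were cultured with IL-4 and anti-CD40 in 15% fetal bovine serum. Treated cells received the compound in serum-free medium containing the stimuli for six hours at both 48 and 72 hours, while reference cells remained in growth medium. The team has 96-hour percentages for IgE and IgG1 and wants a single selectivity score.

Most people would first divide treated by reference for each isotype and compare the two ratios. To see why that misleads, write each ratio as a product:

Treated / reference = (vehicle / reference) × (treated / vehicle).

Here, vehicle means cells taken through the same serum-free periods without compound. Only the second factor belongs to the drug. For IgG1, the first factor is close to one. For IgE it is below one, because serum carries glucocorticoids that support IgE switching and two six-hour withdrawals weaken that support. An inert compound would therefore appear IgE-selective.

A matched vehicle control removes this factor, but still tests the drug in cells short of hormone. To measure selectivity against a normal response, bring the first factor back to one experimentally.

First, distribute cells from each animal among continuous serum, serum-free periods alone, and serum-free periods with graded corticosterone doses centered on 100 ng/mL. The steroid adds no protein to bind the compound. Hold stimuli, solvent and washes constant, and restore serum after each period.

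Second, at 96 hours, apply 0.1% trypsin for one minute to remove receptor-bound IgE. Stop with cold serum, fix, and stain inside the cells for both isotypes.

Third, label the IgE percentages in those three conditions A, B and D, respectively. Withdrawal costs A − B and steroid returns D − B, so choose the dose at which (D − B) / (A − B) approaches one. Larger values indicate overcorrection.

Fourth, run compound and vehicle at that same dose and calculate:

Selectivity = (IgG1 treated / IgG1 vehicle) / (IgE treated / IgE vehicle).

A score consistently above one across mice, with reduced IgE, supports preferential inhibition.

Finally, repeat the pair without steroid. If selectivity shrinks, the compound may be blocking the glucocorticoid contribution. Whether any of this carries over to human B cells requires separate testing.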